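Would you expect one thermostat setting to suit every mouse? A chamber that holds the common C57BL/6J strain at fever temperature overheats C58/J mice, although they are cooler at rest. Their hyperactivity might be responsible, but that is untested. The general point is that a calibration contains the traits of its subjects, and predicts that newcomers will resemble them.

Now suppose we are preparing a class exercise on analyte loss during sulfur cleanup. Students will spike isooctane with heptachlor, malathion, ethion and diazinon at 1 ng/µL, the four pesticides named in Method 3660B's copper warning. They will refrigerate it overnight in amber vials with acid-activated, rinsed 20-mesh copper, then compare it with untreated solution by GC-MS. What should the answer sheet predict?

The warning is our thermostat setting, and its original subject was fine powder. Granules are the unfamiliar strain, so we risk crediting them with powder's destructiveness. An answer sheet predicting vanishing peaks would mark good work wrong. The mice cannot tell us how big the difference is, of course. That has to be measured, and lower surface area is only its likely explanation.

Coarse granules prepared this way leave about 80–90% of all four pesticides, and overall they treat analytes at least as gently as tetrabutylammonium sulfite. Put that range on the sheet as a guide, since the evidence is limited. After concentrated hydrochloric acid, have students rinse three times each with water, methanol and dichloromethane. Anyone finding much less than 80% should check particle size, leftover acid and copper dose.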